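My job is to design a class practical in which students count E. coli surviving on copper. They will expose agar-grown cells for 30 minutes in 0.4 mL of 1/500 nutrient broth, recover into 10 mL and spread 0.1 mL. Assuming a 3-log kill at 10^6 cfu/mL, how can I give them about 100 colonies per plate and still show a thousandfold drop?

I need more survivors at the same surviving fraction, and the killing comes from a surface that is barely consumed. Extra cells can exhaust a measured dose, but may not exhaust a continuing supply.

The metal probably keeps shedding ions, besides killing directly. If I ruled out more cells for fear that they would mop up the copper, I'd shorten the exposure instead and sacrifice the thousandfold drop.

In this assay the log reduction can stay nearly unchanged across 10^5 to 10^9 cfu/mL, so density is the thing to adjust. The starting recipe gives 400 survivors, or four colonies. I need 25 times that, which means 2.5 × 10^7 cfu/mL. I'll keep the timing and stay with agar, as broth-grown cells die less readily. Laboratories don't all agree about density, so before class I'll compare 10^6, 2.5 × 10^7 and 10^9 in one session, with three independent cultures and steel controls.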